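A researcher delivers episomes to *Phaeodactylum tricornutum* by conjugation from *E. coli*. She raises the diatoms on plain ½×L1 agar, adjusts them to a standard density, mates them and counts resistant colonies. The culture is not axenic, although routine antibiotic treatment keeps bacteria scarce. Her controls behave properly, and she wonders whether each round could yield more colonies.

**What should she change first?**

She should grow the diatoms on ½×L1 agar containing 5% LB for four days, lit at 18°C, before mating.

**Would harvesting more plain plates work equally well?**

No. That would supply more cells, but LB roughly doubles the exconjugants from equal cell numbers as well as doubling the harvest.

**Do her resident bacteria rule this out?**

No. The benefit holds when bacteria are scarce, though she should check microscopically for overgrowth. Evidence across strains is lacking, so she can compare both media at matched diatom density.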